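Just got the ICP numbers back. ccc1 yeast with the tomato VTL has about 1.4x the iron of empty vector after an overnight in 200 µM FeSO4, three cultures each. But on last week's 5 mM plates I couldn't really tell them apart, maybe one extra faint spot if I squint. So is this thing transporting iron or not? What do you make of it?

It probably is, weakly, but these data don't establish it yet. The results are compatible: modest vacuolar storage could raise cellular iron at 200 µM without protecting cells at 5 mM. I'd count the faint spot as no rescue, and take the 1.4-fold seriously if the cultures were independent transformants and the difference clearly exceeds their scatter.

There are four explanations worth considering.

1. The protein works, but 5 mM is too harsh. Spot fivefold dilutions on 0, 1, 2, 3 and 4 mM fresh ferrous sulfate, alongside empty vector, AtVIT1 and wild type. Liquid growth curves are better still for small differences.
2. The strain background is hiding rescue. Some VTLs rescue Δccc1 in DY150 (a W303 derivative) but not in BY4741, so check which you have. A negative plate in BY4741 is inconclusive, even if AtVIT1 works.
3. Only a little protein reaches the vacuole. Plant membrane proteins often stall in the yeast ER, where they might load iron without giving much protection. Check a GFP fusion against FM4-64, and try 25 °C or a weaker promoter if it is stuck.
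4. The ICP difference reflects surface iron or unequal growth. Iron precipitates overnight and pellets with the cells, so a thinner culture can look richer. Harvest at matched OD, wash twice with cold 10 mM EDTA and then water, and normalise to dry weight. A flask of medium without cells will reveal precipitate carryover.

Look first at the other elements in your existing ICP run, if you have them. If magnesium, phosphorus and zinc are also up about 1.4-fold, suspect normalisation. If iron stands out, that's encouraging.

If your mutant is in BY4741, move the constructs into DY150 Δccc1, with DY150 as the wild type. Then run the lower iron series, keeping a 5 mM plate for comparison, and repeat the ICP with AtVIT1 included. Reproducible accumulation, partial rescue and vacuolar localisation would together make a good case for transport. If growth still doesn't separate, measure iron in isolated vacuoles, ideally including a version of your protein mutated at a conserved metal-binding residue. An increase that disappears in an equally expressed mutant would be persuasive even without rescue.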